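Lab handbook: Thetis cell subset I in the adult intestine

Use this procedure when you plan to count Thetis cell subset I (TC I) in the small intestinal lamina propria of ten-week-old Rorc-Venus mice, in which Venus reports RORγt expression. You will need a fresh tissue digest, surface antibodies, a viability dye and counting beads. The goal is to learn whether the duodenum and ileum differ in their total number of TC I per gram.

1. Leave Venus out of the gating. In mesenteric nodes of two-week-old mice, about 40–50% of TC I give no signal from this reporter. RORγt-Cre fate mapping leaves most of those negative cells unlabelled as well.
2. Select live single cells, preferably with a CD45-positive gate, because the NCAM1 used below also occurs on neural and some stromal cells.
3. Remove other lineages by excluding Siglec-F-high cells and anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C.
4. Keep MHC class II-high, NCAM1-positive cells. NCAM1 separates TC I from conventional dendritic cells without relying on RORγt.
5. For each intestinal segment, count this final gate in one stained sample with and without a Venus requirement. The size of the loss isn't established in adults or non-lymphoid tissue, so the pup figure cannot stand in for this check. The difference is the number of candidate TC I that a reporter gate would exclude.
6. Compare duodenum and ileum using all candidate TC I per gram, and list the Venus-positive and Venus-negative fractions beside each total.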